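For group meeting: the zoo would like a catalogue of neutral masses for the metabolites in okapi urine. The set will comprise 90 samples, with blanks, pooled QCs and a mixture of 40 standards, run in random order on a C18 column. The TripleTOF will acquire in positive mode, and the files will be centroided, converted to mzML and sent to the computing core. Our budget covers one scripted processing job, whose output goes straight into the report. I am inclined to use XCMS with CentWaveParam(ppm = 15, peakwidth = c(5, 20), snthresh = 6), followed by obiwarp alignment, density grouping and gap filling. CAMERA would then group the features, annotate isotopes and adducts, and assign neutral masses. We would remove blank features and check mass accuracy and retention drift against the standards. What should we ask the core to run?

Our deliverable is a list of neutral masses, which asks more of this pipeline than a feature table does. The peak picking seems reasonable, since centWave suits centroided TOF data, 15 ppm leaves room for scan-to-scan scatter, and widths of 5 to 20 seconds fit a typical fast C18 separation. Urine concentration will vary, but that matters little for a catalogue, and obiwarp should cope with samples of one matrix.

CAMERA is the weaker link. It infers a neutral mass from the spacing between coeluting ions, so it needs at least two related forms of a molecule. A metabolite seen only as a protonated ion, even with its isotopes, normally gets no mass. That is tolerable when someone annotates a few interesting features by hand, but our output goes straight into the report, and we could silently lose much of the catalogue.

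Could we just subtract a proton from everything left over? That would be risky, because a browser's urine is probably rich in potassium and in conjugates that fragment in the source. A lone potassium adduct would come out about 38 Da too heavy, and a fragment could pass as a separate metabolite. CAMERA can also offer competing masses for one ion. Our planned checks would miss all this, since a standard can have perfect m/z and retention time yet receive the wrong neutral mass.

Before accepting those lone ions, we should ask whether they were alone in the raw data. Could a setting we left unstated remove their weaker partners? Our call inherits prefilter = c(3, 100), which discards traces lacking three scans with intensity of at least 100. That sounds harmless, and only experimental results, so far sparse, indicate otherwise. On centroided TripleTOF data, real adducts and fragments often fall below it while the protonated ion survives. Lowering snthresh cannot help, because the prefilter acts first.

We should ask the core to run the pipeline with prefilter = c(0, 0) and noise = 0, allowing for slower processing and perhaps two or three times as many features. Intensity scales depend on the instrument and centroiding, so the same script should process the standards with the default too, reporting companion ions and correct neutral masses under each setting. Features that remain unannotated should appear separately as tentative protonated ions with their observed m/z, since some will be potassium adducts or fragments.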